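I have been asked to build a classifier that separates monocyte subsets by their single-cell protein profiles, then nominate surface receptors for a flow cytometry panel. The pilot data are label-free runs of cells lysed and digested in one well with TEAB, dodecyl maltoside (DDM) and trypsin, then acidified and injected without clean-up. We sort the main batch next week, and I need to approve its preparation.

Receptors are often rich in disulfides, so our unreduced digest could hide peptides I need for choosing markers. I'll add fresh dithiothreitol (DTT) to the master mix, starting at 1 mM, and omit alkylation. Prompt acidification to about pH 2 preserves the free thiols, which I must search with fixed carbamidomethylation off. I'll also include Lys-C for fuller cleavage and try just 0.01% DDM. Laboratories disagree on DTT's benefit, so before committing the main batch, I'll compare cysteine precursors and total identifications in matched cells with and without it.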